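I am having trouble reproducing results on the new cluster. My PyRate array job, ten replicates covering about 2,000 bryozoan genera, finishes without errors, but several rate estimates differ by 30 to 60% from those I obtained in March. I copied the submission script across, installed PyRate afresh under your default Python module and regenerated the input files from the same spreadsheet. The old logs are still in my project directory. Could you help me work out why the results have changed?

The likeliest cause is the regenerated input. PyRate's preparation step draws random ages within each fossil's range, so the same spreadsheet gives different replicates each time. The fresh installation may also have different defaults, and with 2,000 genera, either set of runs may not have converged. Check whether your script combines Gibbs sampling with -mG, which on some large datasets gives stable traces without convergence, probably through poor mixing.

Start with the logs you already have. Compare the version and settings recorded in the old and new summary text files, then check both sets of traces in Tracer for drift, sudden jumps and effective sample sizes below 200. Overlay the replicates' preservation rates too, since pooling can disguise nonconvergence as dating uncertainty. If those agree, pool the ten replicates in each set after burn-in. If the chains converged, the credible intervals largely overlap and March's replicates differ among themselves by a similar 30 to 60% in origination and extinction, nothing is wrong and you can report the pooled estimates.

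Otherwise, run one March input twice on the new installation with different seeds. If both match March, the inputs are responsible, so compare taxon counts, occurrence counts and extant flags. If they disagree with each other, run longer chains. For Gibbs with -mG that may take prohibitively long, so drop -mG and state that the model ignores preservation differences among genera. If the two runs agree with each other but not with March, install the March version and its dependencies in a virtual environment. Should the old inputs be gone, run one new input under both versions.

For future runs, archive the generated inputs, PyRate commit and package versions, and set -seed and the model options explicitly.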